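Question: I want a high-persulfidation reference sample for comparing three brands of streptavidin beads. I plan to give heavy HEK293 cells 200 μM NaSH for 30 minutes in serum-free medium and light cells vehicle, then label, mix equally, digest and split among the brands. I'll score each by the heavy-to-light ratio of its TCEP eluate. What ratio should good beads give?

Best answer: You're calling a sample positive because of what was added to it, although the additive works indirectly and gets little time. If a reference never acquires the property it's meant to have, good and bad methods score alike, and the methods take the blame.

Here even perfect beads could give about one. That NaSH pulse can leave almost no sites measurably increased in HEK293 cells, probably partly because sulfide can't modify reduced thiols by itself. You'd still recover many peptides, as you would from untreated cells, and might reject all three brands for nonspecific carryover. Experience varies, though. Sulfide does boost total signal in some other cells over 1 to 24 hours, and no one knows what makes the difference.

Validate the reference before making a big batch. Using one bead type, pilot NaSH and Na₂S₄ against vehicle in your own cells, both at 200 μM for 30 minutes. Discard eluted peptides without cysteine, and divide the remaining ratios by the median for non-cysteine peptides in the input. The polysulfide should put most at 1.3 or above. If it does and NaSH doesn't, make your reference with Na₂S₄.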